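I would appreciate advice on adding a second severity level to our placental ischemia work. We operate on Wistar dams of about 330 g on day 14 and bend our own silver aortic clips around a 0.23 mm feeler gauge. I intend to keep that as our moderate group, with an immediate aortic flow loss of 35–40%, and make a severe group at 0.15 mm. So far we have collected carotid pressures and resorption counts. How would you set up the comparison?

Your existing clip belongs in the severe group. On placement, a 0.23 mm gap takes away something like 85% of distal aortic flow, so going down to 0.15 mm would compare two nearly occluded aortas. The group you lack needs a much wider opening, near 0.43 mm.

Begin by defining both groups by vessel, quantity and time, which here means distal aortic volume flow immediately after clipping. The model's reputation for a 40% reduction cannot guide that choice. A fall in pressure is not the same as a fall in flow, and tissue perfusion several days later has probably been helped by compensation.

Next, form clips on 0.38, 0.43 and 0.48 mm gauges, and try the middle size first. Support for it is dated, and your hand-bent clips and body weights may shift the answer.

Use pilot dams to find out. Fit a transit-time probe around the aorta beyond the clip position, below the renal arteries and above the iliac bifurcation. Collect ten minutes of baseline and five minutes with the clip on, without changing anesthetic depth. Work out 100 × (1 − clipped flow / baseline flow) separately for every rat. Measure your 0.23 mm clips this way too, so both groups have a documented restriction.

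If the moderate clip removes more than 40%, ease it wider, and if it removes less than 35%, tighten it. The response is nonlinear, so move a little at a time. A different clip construction or animal size calls for fresh calibration.

Finally, follow blood pressure, live fetuses and hindlimb function in both groups. With the full conventional procedure, allow for heavy fetal loss and for paraplegia in somewhat under one dam in ten. Treat hypertension in the moderate group as an open question, and report each gap alongside its measured flow reduction.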